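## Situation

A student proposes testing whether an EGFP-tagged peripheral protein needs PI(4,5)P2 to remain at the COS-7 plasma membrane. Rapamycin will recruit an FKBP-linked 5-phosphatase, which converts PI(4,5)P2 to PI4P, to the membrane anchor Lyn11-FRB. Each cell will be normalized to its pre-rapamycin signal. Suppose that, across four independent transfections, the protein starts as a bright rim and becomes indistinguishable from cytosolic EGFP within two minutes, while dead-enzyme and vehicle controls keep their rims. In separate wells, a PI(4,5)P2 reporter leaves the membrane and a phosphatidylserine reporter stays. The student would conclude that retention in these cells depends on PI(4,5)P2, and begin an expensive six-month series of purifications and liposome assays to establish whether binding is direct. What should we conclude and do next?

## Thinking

The inference at stake is that losing PI(4,5)P2 causes the protein to leave, so the useful test is whether anything else could produce the same observations.

Rapamycin itself, or crowding by the recruited construct, might displace the protein. The dead enzyme is recruited by the same drug to the same anchor and leaves the rim intact, which removes both explanations. Bleaching and focus drift should affect the controls too, and would not readily turn a rim into a cytosolic pattern. Normalizing each cell could exaggerate a trivial starting signal, but this rim is bright and its loss is complete across four transfections.

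General membrane damage or a wholesale loss of anionic lipid fits poorly with the retained phosphatidylserine reporter. The reporters sit in separate wells, but that matters little for such a reproducible response, and it prevents them from competing with the protein for lipid. Conversion to PI4P does reduce charge somewhat, yet a protein released for that reason still depends on PI(4,5)P2 in these cells. The remaining PI4P would have complicated a negative result, since it can sustain electrostatic binding. Here the protein leaves, and active expulsion by extra PI4P is a strained alternative.

Downstream changes are more plausible. PI(4,5)P2 is known to support cortical actin attachments, other peripheral proteins and PI(3,4,5)P3 production, and these can respond within two minutes. Speed therefore does not establish direct binding. However, those routes remain forms of dependence on PI(4,5)P2, which is all the student claims. Directness is expressly left to the next experiment.

The remaining question is whether a cheaper cellular test should precede six months of work. Another depletion method would most likely repeat the dependence without separating direct binding from an intermediary. Purified protein on defined liposomes addresses exactly that distinction, and the possibility of a negative answer is the ordinary risk of asking.

The conclusion that plasma membrane retention in these COS-7 cells depends on PI(4,5)P2 can be accepted with good confidence. The purifications and liposome assays should begin as proposed.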